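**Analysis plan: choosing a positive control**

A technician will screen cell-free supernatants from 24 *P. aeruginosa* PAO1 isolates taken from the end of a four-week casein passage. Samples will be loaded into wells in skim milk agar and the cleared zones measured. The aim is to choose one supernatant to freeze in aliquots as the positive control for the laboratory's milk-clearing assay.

Rank the supernatants by the size and consistency of their halos, because clearing milk is exactly what the control must do.

The isolates' history would matter if we were counting cooperators or choosing strains able to feed themselves on protein. Passage of PAO1 on casein gives rise to rpoS mutants that clear milk normally but lack the aminopeptidase PaAP, grow poorly alone and cheat in mixtures. Those questions call for an additional plate with N-acetyl-L-glutamate as the nitrogen source. This plan draws no conclusion about cooperation or growth, and an active supernatant from an rpoS mutant would serve perfectly well.

The work will proceed as follows.

1. Grow three independent cultures of each isolate, keeping the medium, inoculum, temperature and harvest time the same.
2. Pellet the cells and pass each supernatant through a low-protein-binding 0.22 µm filter.
3. Load equal volumes into equal-sized wells in milk agar of uniform depth. Distribute replicates across plates, and include sterile medium on each plate as a blank.
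4. Incubate for the time and at the temperature used in the routine assay.
5. Measure each zone along two perpendicular diameters, average them and subtract the well diameter. Repeat any plate on which the blank clears or zones overlap.
6. Calculate the mean and standard deviation for each isolate. Shortlist three with large, sharply bounded zones and little variation between cultures.
7. Freeze and thaw a sample of each shortlisted supernatant, then assay it again, since the control will be used from frozen stock.
8. Prepare a larger batch from the best candidate, confirm its activity and record its zone size as the reference for later runs.

The supernatant that clears milk most reliably after thawing will be adopted as the positive control on its halo alone.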